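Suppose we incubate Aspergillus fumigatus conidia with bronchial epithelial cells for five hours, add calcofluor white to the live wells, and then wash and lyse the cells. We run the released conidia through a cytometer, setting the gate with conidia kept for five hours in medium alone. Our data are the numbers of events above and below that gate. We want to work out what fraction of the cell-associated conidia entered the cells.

Let p be the fraction inside and q the fraction of external conidia staining weakly. If internal conidia exclude dye, then

dim fraction = p + (1 − p)q.

Cell-free controls suggest q is near zero. However, coculture can weaken external staining, pushing q toward one, so nearly everything looks internal even when p is zero. Time matching cannot recover q.

Therefore, measure p by position. Prelabel conidia, fix the coculture, label host membranes, and collect full-depth confocal z-stacks. Then p = fully enclosed conidia / (fully enclosed + surface-bound conidia).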